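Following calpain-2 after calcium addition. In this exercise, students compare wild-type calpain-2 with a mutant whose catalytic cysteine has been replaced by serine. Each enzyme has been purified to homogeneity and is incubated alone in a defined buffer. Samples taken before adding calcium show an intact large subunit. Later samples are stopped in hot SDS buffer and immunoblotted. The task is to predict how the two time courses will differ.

An active-site mutation eliminates only the cuts an enzyme makes itself. Inside cells, other proteases may still fragment the mutant, and splice variants may be processed unexpectedly. Thus calpain-3 hMp84 and its far less harmful mutant look similar on blots from melanoma cells.

These tubes, however, contain one purified enzyme each, so nothing else can do the cutting. The usual prediction stands. Draw the wild-type large subunit fading into fragments after calcium addition, draw the mutant remaining intact, and read the difference as autolysis.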